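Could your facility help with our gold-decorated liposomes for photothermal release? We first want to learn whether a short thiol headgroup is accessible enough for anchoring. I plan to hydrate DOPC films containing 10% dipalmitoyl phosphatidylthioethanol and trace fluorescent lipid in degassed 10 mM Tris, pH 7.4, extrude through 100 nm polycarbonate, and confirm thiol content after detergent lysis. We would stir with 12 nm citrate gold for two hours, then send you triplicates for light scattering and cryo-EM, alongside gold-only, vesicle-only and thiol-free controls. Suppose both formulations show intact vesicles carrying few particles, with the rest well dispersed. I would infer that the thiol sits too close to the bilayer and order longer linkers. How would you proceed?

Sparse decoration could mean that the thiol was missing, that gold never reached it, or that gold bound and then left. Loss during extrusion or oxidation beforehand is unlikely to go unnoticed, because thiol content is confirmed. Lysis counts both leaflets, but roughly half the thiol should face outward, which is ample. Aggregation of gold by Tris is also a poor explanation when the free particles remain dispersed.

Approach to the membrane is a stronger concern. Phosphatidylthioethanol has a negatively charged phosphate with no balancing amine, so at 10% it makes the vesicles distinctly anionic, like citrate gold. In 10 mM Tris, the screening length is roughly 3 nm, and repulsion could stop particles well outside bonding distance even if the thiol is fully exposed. That would give intact, nearly bare vesicles among dispersed particles, with no need to suppose that gold bound and then left. The thiol-free control cannot settle it, because omitting the lipid removes both the charge and the anchor.

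How can the barrier be removed while keeping the same short thiol? Salt would screen it, but would also weaken the repulsion that keeps citrate gold dispersed. A dose mild enough to spare the colloid might leave the membrane unreachable, so another negative result would say little. Changing the membrane's charge is more decisive, since a positive vesicle draws the gold into contact.

Hold the linker order and repeat the incubation with DOPC, cationic DOTAP and thiol lipid at about 65:25:10 by mass, confirming a positive zeta potential in the same Tris. Because DOTAP can hold gold by itself, compare with thiol-free DOTAP vesicles for particle retention after washing. Better retention with the thiol would indicate that the short headgroup can anchor gold. Sparse binding to the original negative vesicles would not show that it is buried.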